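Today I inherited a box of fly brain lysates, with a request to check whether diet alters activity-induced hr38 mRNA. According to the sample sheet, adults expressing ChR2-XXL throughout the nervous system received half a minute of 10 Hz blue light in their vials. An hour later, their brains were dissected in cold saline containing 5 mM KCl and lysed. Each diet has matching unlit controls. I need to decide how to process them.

I first ask whether an hour was long enough. It would be early for explants stimulated with high KCl, which need about 90 minutes. These flies were stimulated alive with light, though, and 5 mM is just normal saline potassium. Sixty minutes suits that stimulus, so I'll use the lysates as they are. I'll extract RNA, run RT-qPCR and normalize hr38 to a stable reference. Unlit ΔCt minus lit ΔCt gives me log2 induction, which I'll compare between diets against the variation among biological replicates.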